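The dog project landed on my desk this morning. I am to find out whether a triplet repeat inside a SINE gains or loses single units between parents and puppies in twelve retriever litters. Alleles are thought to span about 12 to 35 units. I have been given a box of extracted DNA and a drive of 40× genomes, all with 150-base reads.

Short reads rarely span longer alleles in repetitive flanks, even when those alleles would fit. In a human Alu repeat, that probably explains why calls can be unreliable for most longer-allele carriers. Dogs may differ, but a missed allele would look innocently homozygous. So I'll keep the genomes for SNP haplotypes and amplify every dog from unique flanks, aiming for about 3,000 spanning nanopore reads each. Depth won't cure counting bias, so I need one basecalling model throughout and capillary sizing of a subset before I believe any single-unit change.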